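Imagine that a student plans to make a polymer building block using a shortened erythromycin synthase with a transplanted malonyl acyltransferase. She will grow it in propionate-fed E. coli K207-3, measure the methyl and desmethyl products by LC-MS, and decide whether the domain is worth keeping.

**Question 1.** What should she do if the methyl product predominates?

She should add matC and matB, for malonate import and activation, and compare propionate-fed triplicates with and without 20 mM neutral disodium malonate.

**Question 2.** Why can't the original cultures settle it?

Limited malonyl-CoA can make a usable domain look poor. That happens with a shortened pikromycin synthase, where supplementation can shift the ratio over a hundredfold. Her comparison tests whether it happens with this synthase too.

**Question 3.** What if malonate raises both the desmethyl titre and its proportion?

She should keep the domain and continue supplementing.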